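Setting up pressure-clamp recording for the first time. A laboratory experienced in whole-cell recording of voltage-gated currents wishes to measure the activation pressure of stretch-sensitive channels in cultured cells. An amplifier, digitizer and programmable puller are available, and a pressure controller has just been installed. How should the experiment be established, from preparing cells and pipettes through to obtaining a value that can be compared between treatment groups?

Begin with cell-attached recordings and use the half-activation pressure, P50, as the comparison value. Practise on Piezo1-transfected HEK293 cells, with untransfected controls. Beforehand, zero the controller, check for leaks with a sealed pipette and record its pressure monitor on a spare digitizer channel.

Plate cells sparsely on coated coverslips one or two days ahead. Pull closely matched pipettes of about 2 to 3 MΩ, because patch size affects tension. A bath containing (in mM) 140 KCl, 1 MgCl2, 10 glucose and 10 HEPES brings the resting potential near zero. For cation channels, fill pipettes with 130 NaCl, 5 KCl, 1 CaCl2, 1 MgCl2, 10 TEA-Cl and 10 HEPES, with both solutions at pH 7.3.

Form a gigaseal with minimal suction and hold the patch at -80 mV (pipette +80 mV). Apply 300 ms steps from 0 to about -80 mmHg in 5 to 10 mmHg increments, allowing at least 10 seconds between them for recovery.

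Fit each patch's peak currents against measured pressure with a Boltzmann function, accepting P50 only when there is a plateau. Collect 10 to 15 patches per group across at least three cultures, interleaved and blinded. If patches routinely rupture before saturation, compare currents at fixed pressures, recognizing that these also reflect channel number. Excised patches are preferable when the treatment requires access to the cytoplasmic face.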